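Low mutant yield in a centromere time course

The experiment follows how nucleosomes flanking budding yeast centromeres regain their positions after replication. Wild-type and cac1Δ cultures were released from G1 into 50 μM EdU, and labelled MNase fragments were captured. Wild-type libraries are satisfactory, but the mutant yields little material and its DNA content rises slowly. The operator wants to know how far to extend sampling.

Suspect the label. EdU can cause checkpoint stress in cac1Δ at doses wild type tolerates, and extended sampling leaves that stress in place. Confirm by releasing without EdU, when timing should be roughly normal.

Repeat both strains using density transfer. Grow them to uniform labelling in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest with alpha factor for 90 minutes, and maintain arrest for another hour in light medium. Release without EdU and fix at intervals. Separate MNase-digested DNA on CsCl gradients, sequence it, and compare centromere-flanking peaks between the new heavy-light and old heavy-heavy fractions.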